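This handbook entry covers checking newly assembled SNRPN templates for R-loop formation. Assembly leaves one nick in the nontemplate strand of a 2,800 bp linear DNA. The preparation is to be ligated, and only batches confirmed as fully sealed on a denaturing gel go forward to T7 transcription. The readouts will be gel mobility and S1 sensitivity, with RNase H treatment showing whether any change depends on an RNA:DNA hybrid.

RNase H can mislead when transcription crosses an open nontemplate nick. Structures then outlast the RNA, and adding RNase H with S1 increases cleavage. These templates are sealed before transcription, so both strands are continuous and the ordinary control applies.

1. Prepare transcribed and untranscribed portions from one batch, so that differences can be assigned to transcription.
2. Choose an S1 dose that leaves the untranscribed DNA essentially intact, because excess nuclease also attacks duplex DNA.
3. Treat half of each portion with RNase H and half with buffer. Once the RNA is gone, the displaced strand, attached at both ends, pairs with the template again.
4. Run each half with and without S1. The lanes without S1 show the mobility change, and those with it report exposed single strands.
5. Compare the RNase H lanes with untranscribed DNA, which defines the mobility and S1 resistance of a restored duplex.

Assign any transcription-dependent signal that RNase H abolishes to R-loops, and use the treated sample as the negative control.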